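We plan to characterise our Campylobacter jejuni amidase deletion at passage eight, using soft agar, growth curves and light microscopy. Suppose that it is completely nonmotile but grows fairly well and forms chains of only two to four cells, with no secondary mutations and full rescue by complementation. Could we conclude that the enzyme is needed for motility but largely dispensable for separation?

You would be inferring a small role from a mild defect in cells many generations removed from the deletion. Defects can soften over that distance, and they needn't all soften together.

In this mutant, growth and chaining can improve substantially within five passages while motility stays absent. Why is unknown, and sequencing may find nothing. Your result would therefore also fit an enzyme that is crucial for separation. Complementation ties only the remaining defects to the gene.

To decide, recover several independent isolates frozen at isolation, or rebuild them. Examine them immediately on plates, passage them and the parent eight times, and compare early with late stocks, trait by trait, looking especially for very long chains. Take severity from the earliest. Until then, describe a passaged strain with no detected secondary mutations whose initial defect may have been greater.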